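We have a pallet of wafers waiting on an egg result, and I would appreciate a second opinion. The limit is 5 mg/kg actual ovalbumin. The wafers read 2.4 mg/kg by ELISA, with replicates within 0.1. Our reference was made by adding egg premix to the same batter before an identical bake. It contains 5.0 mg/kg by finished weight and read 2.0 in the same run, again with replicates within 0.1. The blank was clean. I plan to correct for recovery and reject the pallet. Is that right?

Yes, go ahead. A single recovery factor can mislead when it comes from a reference far richer in egg than the sample, because trace recovery from baked food may be only half as high. Your reference sits at the limit and reads close to your wafers, so its factor applies. Recovery is 2.0/5.0, or 40%, and the wafers contain about 2.4/0.40, or 6 mg/kg. Report that estimate with your usual uncertainty and withhold the pallet. It reads above a reference at the limit, so further reference levels are unnecessary for this decision.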